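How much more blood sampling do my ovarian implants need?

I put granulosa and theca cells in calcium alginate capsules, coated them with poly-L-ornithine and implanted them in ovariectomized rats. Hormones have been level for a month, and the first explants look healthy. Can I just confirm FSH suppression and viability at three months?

Best answer: Measure estradiol itself every week through day 90. It can start falling around day 40-60 while progesterone holds, FSH and LH stay suppressed, and capsules remain intact with live cells and little fibrosis. Your checks could miss that. Labs differ for unknown reasons: coated omental capsules can fade, whereas uncoated subcutaneous beads can last 12 weeks, so test yours. If only estradiol drops, suspect the gel, possibly calcification, before luteinization. Strontium crosslinking may prevent both deposits and decline, but evidence is thin, so try it beside an otherwise identical calcium group.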